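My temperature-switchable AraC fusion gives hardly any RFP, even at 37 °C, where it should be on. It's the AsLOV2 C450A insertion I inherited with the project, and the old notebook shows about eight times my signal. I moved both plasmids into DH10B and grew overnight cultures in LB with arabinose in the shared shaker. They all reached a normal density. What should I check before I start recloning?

Check the shaker's real temperature first, using a trusted thermometer in a flask of water where your cultures sit. These fusions generally switch off as the LOV2 domain unfolds, so a shaker running a degree or two warm could cost most of your signal without affecting growth. Look for lamps left on overnight too, since hours of modest blue light can switch the fusion off despite C450A, probably by reducing its flavin. Brief room light is fine. Also check whether the fusion's promoter needs IPTG, which you don't mention adding.

Then grow fresh colonies in tubes loosely wrapped in foil at 30, 34 and a verified 37 °C, with and without arabinose. Include wild-type AraC with your reporter and the original strain, if you have them, plus an unwrapped, induced 37 °C tube to test for light. If cooling restores the fusion's signal relative to wild type, use that lower temperature as your on condition.

If wild type is dim too, suspect induction or readout. Make fresh L-arabinose at the notebook's concentration (try 0.2% if none is given), and check that the LB has no added glucose. RFP needs oxygen to mature, so fill vessels no more than a fifth full. Compare fluorescence per OD side by side, since a different reader or gain could alone explain an eightfold gap.

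If only the original strain works, move its plasmids into DH10B to separate a host effect from bad DNA. If the fusion stays dim everywhere, get whole-plasmid sequencing of both plasmids before recloning. An inherited tube may hold a sibling variant that switches off at a lower temperature, so try the oldest glycerol stock too.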